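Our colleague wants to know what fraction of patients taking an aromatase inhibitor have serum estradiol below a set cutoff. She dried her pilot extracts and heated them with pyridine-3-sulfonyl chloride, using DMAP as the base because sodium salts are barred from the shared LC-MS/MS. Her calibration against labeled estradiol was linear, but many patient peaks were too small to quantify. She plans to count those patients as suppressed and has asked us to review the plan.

Those patients cannot be classified unless the quantification limit lies at or below the cutoff. With this reagent, expect DMAP to give under half the product that carbonate buffer would, more than doubling that limit. Labeled estradiol corrects concentrations but cannot recover signal. She should derivatize fresh extracts using quinuclidine free base in acetonitrile, which should match carbonate. Because supporting evidence is limited, she should confirm this by comparing absolute product areas from equal estradiol amounts with each base, desalting both identically. She can then establish the limit in serum and classify her patients.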